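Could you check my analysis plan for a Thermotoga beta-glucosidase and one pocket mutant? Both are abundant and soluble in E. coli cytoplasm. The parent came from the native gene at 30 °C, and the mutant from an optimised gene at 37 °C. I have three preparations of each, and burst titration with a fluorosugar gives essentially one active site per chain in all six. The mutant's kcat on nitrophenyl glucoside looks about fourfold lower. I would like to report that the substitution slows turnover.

The usual approach is to divide Vmax by the protein concentration and compare the results, and its weakness is that it counts every molecule as a working enzyme. For proteins that fold with difficulty, a change of codon usage or growth temperature can by itself alter apparent kcat severalfold, even after purification on an inhibitor resin. In that situation, both proteins have to be remade from one gene background at one temperature.

Your titrations show that this weakness does not affect you. The enzyme folds readily, and every preparation has a full complement of working sites, so protein concentration is the right denominator. Go ahead with the material you have.

1. Assay all six preparations in the same buffer at the same temperature, covering roughly 0.2 to 10 times each enzyme's Km where solubility allows.
2. Subtract a blank without enzyme, take the initial linear rates, and convert them to concentrations with a nitrophenol standard under your assay conditions.
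3. Fit each preparation separately to v = Vmax[S]/(Km + [S]) and inspect the residuals. If rates decline at the highest concentrations, use v = Vmax/(1 + Km/[S] + [S]/Ki).
4. Calculate kcat = Vmax/[active sites]. If Km lies near Ki or your top substrate concentration, give more weight to kcat/Km, because the separate constants will be uncertain.
5. Average the three preparations of each protein, and report the ratio of mutant to parent with a confidence interval based on their spread.
6. List the genes, growth temperatures and active fractions in your methods.

If the fourfold drop stands clear of the variation between preparations, you can report that the substitution slows turnover of this substrate.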